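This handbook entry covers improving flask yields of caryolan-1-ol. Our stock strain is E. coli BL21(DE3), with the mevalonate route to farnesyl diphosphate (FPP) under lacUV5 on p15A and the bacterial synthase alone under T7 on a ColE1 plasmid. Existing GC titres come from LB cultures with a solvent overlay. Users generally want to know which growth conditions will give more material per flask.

The usual approach is to screen medium and induction, and its weakness is that it may leave a poorly balanced construct uncorrected. That matters when a trc-driven synthase cannot keep up with a mevalonate pathway, allowing FPP to accumulate and inhibit mevalonate kinase. Our strain already has a T7-driven synthase, the polymerase to transcribe it and moderate upstream expression. Proceed with the ordinary screen.

1. Compare LB with Terrific Broth containing 4% glycerol, because richer medium supports more cells. Use replicate flasks to reveal culture variation.
2. Fill each flask to one quarter, so that aeration is comparable.
3. Try several IPTG levels, since induction affects both production and burden.
4. Add one-fifth volume of nonane to capture product, and hold cultures at 30°C.
5. Sample 24, 48 and 72 hours after induction to see when production levels off.
6. Multiply overlay concentration by remaining overlay volume and divide by aqueous volume, so that evaporation does not inflate the titre. Adopt the best reproducible condition.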